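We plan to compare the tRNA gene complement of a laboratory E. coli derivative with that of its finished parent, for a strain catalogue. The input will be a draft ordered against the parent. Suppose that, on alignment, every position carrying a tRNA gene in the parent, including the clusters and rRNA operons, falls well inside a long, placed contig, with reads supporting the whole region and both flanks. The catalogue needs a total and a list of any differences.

The usual approach is to count tRNA genes in the ordered draft and compare the total with the reference, and its weakness is that a draft can omit genes the organism has. E. coli K-12 drafts built from unpaired 400-base reads with Newbler and SynMap lose about half. Nearly all of those belong to tandem clusters and rRNA operons at contig breaks, in all likelihood because the reads cannot bridge the repeats.

Here every tRNA position lies within a long, placed contig and has read support across it. No locus can have fallen into a break or been discarded on an unplaced fragment. The direct comparison is therefore sound, and the analysis will proceed as follows.

1. We will run one tRNA predictor on the parent and the ordered draft, using the same version and settings, so that differences in annotation practice do not appear as differences between strains.

2. We will take the parent's full count from that scan as the expected value, with no allowance for draft status.

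3. We will pair the predictions through the alignment and record each gene's position and anticodon. Equal totals could otherwise conceal a gain at one site and a loss at another.

4. Where a parental gene has no partner, we will inspect the aligned sequence to distinguish an absent gene from an altered one that the predictor no longer recognises. We will confirm the change in the raw reads, as for any variant, and treat any additional gene likewise.

5. We will report both totals, the predictor and its settings, the sequences scanned, and each confirmed difference.

This question needs neither a reduced target nor further sequencing. We will enter the ordered draft's count in the catalogue and report read-supported differences as real differences from the parent.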